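A treatment can ruin a specimen yet spare the small part that an instrument reads. Collagenase chops collagen IV into pieces that routine mass spectrometry searches miss. The protein nevertheless ranks among the strongest signals from digested tissue-supporting membranes, probably because its end domains resist the enzyme.

Likewise, spiders kept for years in 95% ethanol at room temperature can yield thousands of gene sequences from RNA. Drying probably slows decay, and overlapping scraps are enough to assemble a gene.

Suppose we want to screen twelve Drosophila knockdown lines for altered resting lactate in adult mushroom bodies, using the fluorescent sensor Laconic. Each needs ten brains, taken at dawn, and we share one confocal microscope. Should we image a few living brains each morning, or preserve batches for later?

Preservation stops metabolism, but here too the reading needs only one component to last. The sensor corresponds to the collagen ends and RNA scraps, and writing it off would cost weeks of mornings. Genotype differences do remain readable after brief cold fixation, possibly because the sensor's shape is preserved.

Take the batches. Dissect promptly in PBS, fix in ice-cold 4% paraformaldehyde for one duration between 30 and 45 minutes, and compare YFP/CFP lobe by lobe with matched controls. A higher ratio means less lactate. Before screening, confirm that bathing fresh brains in 40 mM lactate lowers their ratio after fixation. Include lactate dehydrogenase knockdown as a known hit, which should raise it in the γ lobes.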